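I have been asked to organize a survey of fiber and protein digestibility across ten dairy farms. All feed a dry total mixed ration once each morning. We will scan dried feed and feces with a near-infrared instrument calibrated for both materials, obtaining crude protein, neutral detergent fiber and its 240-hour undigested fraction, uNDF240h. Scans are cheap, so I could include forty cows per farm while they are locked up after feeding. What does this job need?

My first concern is the lockup hour. Fecal uNDF240h can cycle daily in cows fed like this, and samples from the first 4 hours after feeding can underestimate both digestibilities. A perfect scan would faithfully measure an unrepresentative sample. Forty cows would just make the biased mean more precise.

I would rather use fewer cows, sample every 2 hours for 72 hours, and scan each cow's 24-hour composites. From dry matter concentrations, I will calculate digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)].

Some farms may allow only one daily visit. There I will go about 8 hours after feeding. That hour has limited support, from tie-stall Holsteins on a hay-based ration fed at 0800, and it may differ between herds. I cannot assume it follows each farm's feeding time, either.

I will request three days of around-the-clock access, mark any single-visit figures as provisional, and decline to rank those farms on gaps of a few points.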